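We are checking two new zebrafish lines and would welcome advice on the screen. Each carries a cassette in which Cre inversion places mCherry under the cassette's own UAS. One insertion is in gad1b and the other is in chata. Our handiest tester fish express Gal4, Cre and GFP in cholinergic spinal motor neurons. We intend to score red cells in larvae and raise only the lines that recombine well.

Do not reject either line on this tester alone. A UAS reporter can apparently be silenced along with its host gene, so predict each pairing first. These motor neurons express chata and should label, whereas a sound gad1b insertion could stay completely dark. This expectation comes from limited fly evidence, so check it in your fish. Cross any dark line to pan-neuronal Gal4 and Cre, and look for red cells elsewhere. If they appear, and chata labels your motor neurons, keep the line. The failure is specific to that pairing, and inversion there remains unknown.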